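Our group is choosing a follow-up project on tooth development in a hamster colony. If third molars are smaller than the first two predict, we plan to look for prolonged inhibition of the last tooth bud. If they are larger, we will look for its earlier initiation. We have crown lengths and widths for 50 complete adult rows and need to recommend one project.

The choice rests on the sign of a deviation, so consider how that sign arises. Divide each tooth's length and width by those of the first molar, giving ratios l2, l3, w2 and w3. The prediction M3 = 2M2 − M1 then gives:

D(length) = l3 − 2 × l2 + 1

Estimated area is length times width, so:

D(area) = l3 × w3 − 2 × l2 × w2 + 1

Subtracting leaves:

D(area) − D(length) = l3 × (w3 − 1) − 2 × l2 × (w2 − 1)

A narrow third molar makes this difference more negative, as does a wide second molar. If that shift outweighs a positive length deviation, identical teeth recommend opposite projects. Neither measure is established as the truer guide to development.

It follows that you should calculate both deviations for every hamster, bootstrap a 95% interval for each mean, and record each direction. The algebra permits reversal, but only your data can show whether it occurs. If both intervals fall on one side of zero, let that direction guide the project. Otherwise, examine w2 and w3 for differences in crown shape before committing to either mechanism.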